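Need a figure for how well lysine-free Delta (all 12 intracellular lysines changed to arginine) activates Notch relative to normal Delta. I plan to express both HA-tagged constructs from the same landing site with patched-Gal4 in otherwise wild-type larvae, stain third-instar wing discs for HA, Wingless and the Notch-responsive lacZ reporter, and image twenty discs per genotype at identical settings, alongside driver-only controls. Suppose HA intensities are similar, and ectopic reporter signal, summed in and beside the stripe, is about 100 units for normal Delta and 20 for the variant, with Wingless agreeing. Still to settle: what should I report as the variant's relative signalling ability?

My first instinct is to divide 20 by 100, but I need to check what else each component does. The shared landing site and driver match transcription, and the HA epitope contains no lysine to restore ubiquitination. Similar HA staining, however, shows similar total protein, which needn't mean similar amounts at the surface.

That matters because Delta both activates Notch on neighbours and inhibits it in its own cell. Removing the lysines impairs ubiquitination and trafficking, which is likely to strengthen this cis-inhibition. Patched-Gal4 makes a broad, graded stripe, so many potential responders also express the ligand. Summing in and beside the stripe therefore mixes weaker sending with poorer receiving. If much of normal Delta's signal lies within the stripe, suppression there could explain a large part of the fivefold gap. Wingless shares that bias, and endogenous ligand feedback can further amplify differences.

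I would report that the variant gives about 20% of normal net ectopic reporter output in this assay, without calling that its signalling ability, which it probably understates. For that figure, I would compare non-expressing posterior cells touching the stripe's sharp edge, or cells bordering marked clones, ideally with Delta and Serrate removed from the senders.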